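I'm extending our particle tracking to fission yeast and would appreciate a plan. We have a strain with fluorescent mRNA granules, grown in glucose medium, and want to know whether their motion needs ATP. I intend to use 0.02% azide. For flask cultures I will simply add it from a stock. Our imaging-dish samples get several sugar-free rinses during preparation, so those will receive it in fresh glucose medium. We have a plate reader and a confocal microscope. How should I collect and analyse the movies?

Treat your flask and dish preparations as different treatments. In budding yeast, adding azide directly slows mRNPs about twice as much as giving the same dose after a sugar-free wash. Direct addition also acidifies the cytosol more, which is the likely but unproven reason. Fission yeast may differ, so check before combining anything.

1. Split one log-phase culture. Add azide directly to one portion, to 0.02%. Wash another five times in sugar-free medium, with spins of one to two minutes, and resuspend it in 2% glucose medium with 0.02% azide. Measure both after 30 minutes, mounted without further rinsing.
2. Prepare untreated, starved and washed-then-refed controls, all at the same medium pH. The refed cells show what handling does by itself.
3. In every condition, measure ATP by luciferase assay, cytosolic pH with calibrated pHluorin, and cell volume. Compare treatments by these readouts, because equal doses need not produce equal cell states.
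4. Image every 0.5 seconds for a minute. Take the effective diffusion coefficient K from the slope of the ensemble mean square displacement over the first ten lags. Report slowing as 1 − K(treated)/K(untreated).
5. Titrate potassium sorbate to each cytosolic pH you measured under azide. In pH 5.0 medium, 2 mM brings budding yeast to about 6.4 and 8 mM to about 5.9. Use those only as starting points, and confirm that ATP stays high.
6. Test shrinkage separately, starting with 0.4–0.8 M NaCl and matching the measured volume. Check that ATP and pH barely move in your species.
7. Choose one delivery for the remaining work and keep it fixed. The washed version is the natural starting point if you want to mimic starvation's ATP drop.

If a matched sorbate or salt control reproduces the slowing, ATP loss is not needed to explain it. Slower granules under azide do not alone establish ATP-driven motion.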